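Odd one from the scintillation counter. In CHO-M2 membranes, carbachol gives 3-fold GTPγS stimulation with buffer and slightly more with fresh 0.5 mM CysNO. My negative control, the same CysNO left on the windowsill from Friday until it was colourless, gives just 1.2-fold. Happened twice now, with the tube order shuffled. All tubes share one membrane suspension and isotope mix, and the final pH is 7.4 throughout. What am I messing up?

Your pipetting is probably fine. CysNO aged in light and air can itself suppress receptor-stimulated GTPγS binding, so don't count that stock as a negative control. Losing the colour only shows that the nitrosothiol has gone, leaving up to 0.25 mM cystine, nitrite and nitrate, and whatever else the weekend produced.

The responsible species is unknown, and the effect needs confirming in your membranes. I'd consider these candidates:

- Cystine or other oxidation products are modifying thiols on the receptor or G protein. Shorter, controlled decomposition may help, but cystine will still form.
- Something accumulated during storage, such as peroxide, or microbial growth if the stock was neutralised. Same-day preparation in a capped tube may avoid this.
- Less likely, cystine has precipitated and is trapping label on the filters, raising the background. Look for crystals and spin the stock.

First look at your existing raw counts. A fall in carbachol-stimulated counts suggests inhibition, whereas a similar rise in both basal and stimulated counts suggests added background that is compressing the ratio.

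Then run one assay, with basal, carbachol and nonspecific (10 µM cold GTPγS) tubes for each condition. Compare buffer, fresh CysNO, the windowsill stock, the same stock after spinning, 0.25 mM cystine, 0.5 mM nitrite and freshly photolysed CysNO. Dissolve the cystine in a little HCl and match the final pH. Include windowsill stock without membranes to reveal filter trapping. If possible, also test a receptor that fresh CysNO barely affects, such as adenosine A1. Losing that response too suggests nonspecific interference.

If cystine reproduces the loss, you have a likely explanation. Rescue by a brief treatment with 1 mM DTT would also support thiol oxidation, but needs its own control because DTT can affect muscarinic receptors. If only the windowsill stock inhibits, blame prolonged ageing, and try catalase if you want to check for peroxide.

For future controls, check that 1 mM DTT or reduced glutathione reverses the fresh CysNO enhancement and that fresh S-nitrosoglutathione reproduces it. For spent donor, decompose an aliquot of that day's stock under a bright lamp, keeping it cool, until the 335 nm peak has gone, and rely on it only once it proves inactive. If that also inhibits, use a synthesis blank without cysteine plus separate cysteine and cystine controls, and report the effect. Fresh CysNO also decays during incubation, so protect it from light, as its products could mask some enhancement.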